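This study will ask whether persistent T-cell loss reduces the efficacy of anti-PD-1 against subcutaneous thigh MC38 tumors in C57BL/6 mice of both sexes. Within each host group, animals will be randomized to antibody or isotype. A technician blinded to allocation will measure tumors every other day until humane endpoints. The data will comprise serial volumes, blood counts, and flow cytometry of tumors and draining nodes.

The treatment setting will be chosen before the main comparison, because it can determine the answer. Just-palpable MC38 can respond despite severe lymphopenia, and advanced tumors can resist in all hosts. Neither outcome excludes a deficit.

1. Mice will receive 200 µg anti-Thy1.2 intraperitoneally, undergo thymectomy a week later, and recover for six weeks. Blood T cells should be below a fifth of sham levels.

2. Since findings with larger tumors conflict between laboratories, we will pilot anti-PD-1 against isotype in intact mice at first palpation, about 60 mm³ and 100–200 mm³.

3. Hosts will be compared at the largest responsive size. Reproducible separation will fix antibody alone as the design. Equal responses will prompt a more demanding setting.

4. If advanced tumors resist in controls, new cohorts will receive 100,000 cells subcutaneously in the thigh. At 100–150 mm³, defined as day 0, they will receive 12 Gy locally and 4 mg/kg cisplatin intraperitoneally. Anti-PD-1 or isotype will follow at 10 mg/kg intraperitoneally on days 2, 5 and 8.

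5. The first run will include blood T-cell counts before and after chemoradiotherapy, which may expose a shortage or help create one. Work will continue only if shams clearly benefit from anti-PD-1.

6. Log volume will be fitted with a mixed model accounting for repeated measurements of each mouse. The primary test will be the host × treatment × time interaction, which asks whether the antibody's effect on growth differs by host.

7. Additional cohorts given chemoradiotherapy alone will be sampled on days 6, 9 and 12. We will count PD-1-positive and PD-1-negative tumor CD8 cells separately and obtain absolute numbers of CD44-positive, PD-1-positive CD8 cells in draining nodes. Tumor CD8 totals and node percentages can miss the deficit.

All settings will be reported. A difference found only after chemoradiotherapy will be interpreted as impaired blockade after that treatment alone.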